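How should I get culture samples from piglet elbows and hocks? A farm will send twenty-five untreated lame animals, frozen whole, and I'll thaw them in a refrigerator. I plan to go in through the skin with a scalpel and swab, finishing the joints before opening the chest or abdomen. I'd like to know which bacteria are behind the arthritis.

Best answer. Gut spillage is what most people fear, but your order of work keeps it away from the joints.

What remains is that your route passes through a colonised, uneven covering. Such surfaces are hard to sterilise quickly, probably because recesses protect their inhabitants, which then follow the tools inward. If you simply sear hairy, creased piglet skin, expect most cultures to be mixed, with skin bacteria obscuring pathogens or being mistaken for them.

Use alcohol and then flame. Clean off the dirt, disinfect with 70% alcohol and let it evaporate. With the bottle and wipes well away, flame for 2–4 seconds, cut with a fresh sterile blade, and swab the synovial membrane without brushing the wound edges. This seems to halve mixed growth, though the evidence is thin. Because contamination persists, begin each piglet with a normal-looking opposite joint, then do the two worst, and be sceptical of any organism found about equally often in both kinds.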